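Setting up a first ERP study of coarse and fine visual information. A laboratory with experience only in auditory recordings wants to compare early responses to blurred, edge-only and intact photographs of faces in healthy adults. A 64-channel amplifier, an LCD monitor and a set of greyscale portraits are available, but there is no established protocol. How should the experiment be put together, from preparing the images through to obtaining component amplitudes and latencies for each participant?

Use a within-participant design with about 24 adults, measuring P1 and N170. Align around 40 portraits by the eyes and apply an oval mask. Low-pass below 8 cycles per face for blur and high-pass above 24 for edges, then match mean luminance and RMS contrast. Edge detection is better only if line drawings are your interest.

Gamma-correct the monitor and present faces about 6 degrees wide on grey, using PsychoPy. Show each for 300 ms with jittered gaps of 1 to 1.5 seconds, intermixing 120 trials per condition. Add 10% button-press targets, excluded from analysis. Measure the trigger delay with a photodiode at the face's position, because LCD lag shifts every latency.

Record at 500 Hz or more with eye channels. Filter at 0.1 to 30 Hz, interpolate bad channels and use an average reference, since your auditory mastoid reference would shrink the N170. Remove blinks with ICA, epoch from −200 to 500 ms, subtract the prestimulus baseline and reject trials exceeding ±100 µV or with blinks at onset.

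Average by participant and condition. Plan to measure P1 at PO7/PO8 throughout, because high-pass faces can produce a negative peak at O1, O2 and Oz instead. This varies between setups, so plot each condition separately at all five sites and use only those with a positive peak in every condition. Measure mean amplitude and local peak latency at roughly 60 to 140 ms for P1, and 140 to 200 ms at P7/P8 and PO7/PO8 for N170. The high-pass P1 may be early or late, so extend its window for all conditions if needed, checking that each pick precedes the N170. Run two pilots through the whole pipeline before recruiting.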